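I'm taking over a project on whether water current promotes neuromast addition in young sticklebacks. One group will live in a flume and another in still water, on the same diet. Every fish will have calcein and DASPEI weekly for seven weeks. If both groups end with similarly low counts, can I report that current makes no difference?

That null would rest on a seventh round of labelling in the same individuals. When a detection method falters with reuse, two groups can agree just because it misses much of what distinguishes them.

Here, extra neuromasts in the flume fish could go unseen, and I'd dismiss a real response. Repeat exposure to DASPEI is reported to make labelling unreliable in sticklebacks, though the cause is unknown and not all labs agree.

So I'd first want counts from fish new to the dye. In each condition I'll track plates with weekly calcein only, which can be repeated. Separate fish will get calcein, then one 15-minute dose of 0.025% DASPEI a day or two afterwards, and be retired once imaged. As a local check, a few will go through all seven DASPEI rounds, for comparison with stage-matched siblings on their first.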